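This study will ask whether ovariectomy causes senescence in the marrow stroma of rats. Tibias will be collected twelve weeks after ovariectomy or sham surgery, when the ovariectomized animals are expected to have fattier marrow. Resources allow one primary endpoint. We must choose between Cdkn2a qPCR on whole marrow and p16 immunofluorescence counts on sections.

We will use sections, with perilipin and LepR stained alongside p16 using antibodies validated for rat tissue. Whole-marrow qPCR measures expression across a mixture and cannot identify the expressing cells. An undivided count of p16-positive cells would leave the same gap.

In mouse marrow made fatty by repeated mechanical injury, p16 signal can lie chiefly in adipocytes, with little in stroma. That pattern may not extend to ovariectomized rats, so we will measure both populations.

Each scored cell will be assigned an identity before its p16 status is read. Perilipin-positive cells will count as adipocytes, and perilipin-negative, LepR-positive cells as stroma. Doubtful nuclei will first be examined in z-stacks. For each rat, we will divide p16-positive stromal cells by all scored stromal cells, and calculate the equivalent fraction for adipocytes. The stromal fraction will be the primary endpoint.

An increase over sham that is limited to adipocytes will be reported as adipocyte-associated, and increases in both will be reported individually. We will conclude that stroma is senescent only if its own fraction rises and a DNA damage marker, such as γH2AX, agrees.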